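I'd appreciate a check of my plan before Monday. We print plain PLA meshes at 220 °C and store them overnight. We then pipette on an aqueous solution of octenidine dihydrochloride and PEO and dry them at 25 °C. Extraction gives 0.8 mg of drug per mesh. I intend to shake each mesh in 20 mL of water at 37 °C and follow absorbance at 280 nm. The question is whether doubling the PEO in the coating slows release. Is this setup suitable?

Yes, go ahead with water. Octenidine dihydrochloride can become sparingly soluble when the drug itself is heated to around 220 °C, as happens when it passes through an extruder or nozzle. Yours goes onto a cooled mesh and dries at 25 °C, so the solubility of the purchased salt applies. Complete release would give only 0.04 mg/mL, comfortably within sink conditions.

Shake replicate meshes of each coating at 100 rpm. A thin PEO layer may dissolve quickly, so sample at 5, 15 and 30 minutes, then at 1, 2, 4, 8 and 24 hours. Replace each 1 mL sample with warm water. Read against aqueous standards, using meshes with drug-free coatings as blanks.

The fraction released is (CₙV + vΣCᵢ)/M. Here Cₙ is the latest concentration, V is 20 mL, v is 1 mL, ΣCᵢ sums the earlier concentrations, and M is the measured load for that coating. Extract the meshes afterward to account for any remainder, and compare the times the two coatings take to release half their drug.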